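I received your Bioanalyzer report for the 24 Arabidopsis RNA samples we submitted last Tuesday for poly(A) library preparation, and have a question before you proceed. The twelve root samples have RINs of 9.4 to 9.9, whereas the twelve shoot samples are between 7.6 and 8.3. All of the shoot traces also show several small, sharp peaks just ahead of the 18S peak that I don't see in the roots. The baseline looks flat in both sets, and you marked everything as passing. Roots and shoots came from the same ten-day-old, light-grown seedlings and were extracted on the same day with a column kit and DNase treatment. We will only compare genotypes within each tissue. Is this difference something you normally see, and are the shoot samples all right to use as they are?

Yes, this difference is normal, and the shoot samples are fine to use as they are. The small, sharp peaks ahead of 18S are chloroplast ribosomal RNAs, namely 16S and the naturally occurring fragments of 23S. They are abundant in green tissue and scarce in roots. The RIN algorithm was developed mainly on mammalian RNA and reads signal in that region as degradation, so intact shoot RNA commonly scores around 7 to 8. Real degradation would give a raised, smeared baseline and a shrinking 25S peak.

Poly(A) selection removes nearly all of this chloroplast rRNA, and the difference in RIN will not affect your genotype comparisons. There is no need to re-extract, so we can proceed with all 24 samples as soon as you confirm.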